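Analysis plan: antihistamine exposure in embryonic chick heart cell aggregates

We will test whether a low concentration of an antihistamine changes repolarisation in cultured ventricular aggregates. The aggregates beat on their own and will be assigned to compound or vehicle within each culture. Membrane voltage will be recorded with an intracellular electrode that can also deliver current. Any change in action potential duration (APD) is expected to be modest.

Spontaneous APD90 and paced APD90 will be joint primary endpoints, each tested at 0.025 with culture included in the model. Pacing equalises rate, but it could conceal a drug effect by triggering beats before a difference in late-diastolic voltage emerges. A null paced result will therefore not establish inactivity.

1. We will first record one to two minutes of stable, unstimulated beating with no holding current.
2. We will pace at 1 Hz using 3 ms pulses at 1.2–1.3 times threshold, allowing about a minute for APD to settle. If intrinsic beats intrude, we will use the lowest rate that controls both groups. This supplies the paced endpoint.
3. We will try slower rates, to 0.2 Hz where feasible, and then 2, 3 and 4 Hz, reporting capture by group. Fast rates will remain secondary because aggregates with long APDs fail first, making those remaining look alike.
4. From at least ten consecutive stable beats per condition, we will average APD20, APD50, APD90, cycle length, amplitude and maximum upstroke velocity.
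5. We will measure the most negative diastolic voltage and, separately, the take-off voltage immediately before the upstroke or stimulus. The first can match while the second differs.
6. If only spontaneous APD changes, we will examine rate. Slowing usually lengthens APD, so a longer-APD group that beats more slowly will be compared at overlapping cycle lengths. Equal or faster beating makes rate an unlikely explanation. Any correction formula will be checked against our paced data for overcorrection.
7. Depolarised take-off, slower upstroke and longer APD20 will suggest a diastolic mechanism if pacing abolishes the take-off difference. We will seek corroboration from ERG current deactivation kinetics and slowly paced monolayer field potentials.

This mechanism is inferred from limited evidence in human stem-cell cardiomyocytes. Recording both modes in each aggregate will let us check whether masking occurs in chick tissue.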